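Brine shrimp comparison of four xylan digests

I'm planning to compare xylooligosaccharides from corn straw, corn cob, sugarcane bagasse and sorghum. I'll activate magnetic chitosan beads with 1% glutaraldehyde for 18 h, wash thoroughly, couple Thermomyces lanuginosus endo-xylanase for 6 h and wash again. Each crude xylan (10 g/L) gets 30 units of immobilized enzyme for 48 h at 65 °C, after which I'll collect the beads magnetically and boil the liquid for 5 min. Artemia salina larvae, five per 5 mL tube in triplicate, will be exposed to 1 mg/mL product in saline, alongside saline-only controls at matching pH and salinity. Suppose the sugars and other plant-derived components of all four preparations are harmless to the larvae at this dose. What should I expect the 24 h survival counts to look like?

Since we're taking the plant material as harmless, let's follow everything else that could reach the larvae. Glutaraldehyde is the strongest candidate. It is toxic to aquatic animals, the beads spend 48 h at 65 °C, and neither a magnet nor a short boil reliably removes any that dissolves. The saline controls wouldn't contain it.

How much would we need? As a rough estimate, killing Artemia within a day takes around ten milligrams per litre or more. Going from 10 g/L xylan to 1 mg/mL product is nominally a tenfold dilution, so the digest would need around 100 mg/L, or somewhat less if yields are low. That is 1% of the activation concentration, after thorough washing, a 6 h coupling and another wash. Much of the bound glutaraldehyde is held in stable crosslinks, and any released can react with remaining chitosan and protein amines. A lethal carryover looks unlikely.

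Next we have the beads and enzyme. Chitosan fines could foul the larvae, but crosslinked chitosan and iron oxide are poorly soluble, and the magnet should leave only traces. Any shed xylanase is scarce, largely inactivated by boiling and has no substrate in the animal. Digestion buffer is diluted, and we've matched its main effects, pH and salinity.

Finally, harmless sugars can still feed bacteria and use up oxygen. We would need a heavy bloom, though, and we're starting with boiled product and only five larvae in 5 mL for one day. Artemia also tolerate low oxygen well, and young nauplii live on their yolk.

We should therefore expect all four digests to look like the saline controls, with five survivors in most tubes and occasionally four, or about 14–15 of 15 per preparation. Any stray deaths should show no consistent ranking among corn straw, corn cob, bagasse and sorghum.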